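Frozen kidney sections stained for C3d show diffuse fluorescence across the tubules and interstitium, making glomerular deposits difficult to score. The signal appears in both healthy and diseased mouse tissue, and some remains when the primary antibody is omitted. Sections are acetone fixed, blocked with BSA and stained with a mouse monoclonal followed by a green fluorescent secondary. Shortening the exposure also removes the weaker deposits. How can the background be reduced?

The likeliest cause is your anti-mouse secondary binding endogenous mouse IgG in the tissue, with the kidney's green autofluorescence adding to it. To separate them, image an unstained section and a secondary-only section at the same settings. Signal in the unstained section is autofluorescence, and anything extra comes from the secondary.

1. Remove the need for an anti-mouse secondary. I would use a directly labeled primary, or a rabbit or goat anti-C3d validated in mouse with a secondary cross-adsorbed against mouse IgG. This also stops glomerular IgG deposits from being scored as C3d. To keep your current reagents, block with unconjugated anti-mouse IgG Fab fragments at about 0.1 mg/mL for an hour and wash before the primary, or use a mouse-on-mouse kit.

2. Move to a far-red dye such as Alexa Fluor 647, where tubules fluoresce much less. If you must stay in green, try 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes after staining, checking that weak deposits survive. It can add background in far red, so don't combine the two by default.

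3. Reduce nonspecific binding. Block with 5 to 10% normal serum from the secondary's host species, titrate both antibodies, and wash three times for five minutes without letting the sections dry. For future tissue, perfusing with PBS before freezing removes much of the plasma IgG.

For the next run, I would try the Fab block and a far-red secondary together on one healthy and one diseased kidney, each with a no-primary control. If that control is still bright, switch to the directly labeled primary.

Some C3 staining along Bowman's capsule and tubular basement membranes is normal in healthy mouse kidney, so it may remain. C3-deficient tissue is the best specificity control if you can get it. Set the exposure to capture your weakest real deposits, and keep it fixed for scoring.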